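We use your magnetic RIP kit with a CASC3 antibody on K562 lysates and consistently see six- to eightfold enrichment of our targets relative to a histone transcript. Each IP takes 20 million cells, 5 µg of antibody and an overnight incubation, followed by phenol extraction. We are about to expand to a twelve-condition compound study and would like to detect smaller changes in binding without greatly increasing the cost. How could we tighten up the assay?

Your six- to eightfold enrichment is a sound starting point, so I would check the reference, reduce variation and fund extra replicates by shrinking each IP.

1. Compare 5, 10 and 20 million cells, scaling antibody and beads proportionally. Choose the smallest amount that preserves enrichment and keeps the histone signal below about Ct 32.
2. Measure background with the same amplicon in a matched IgG IP. CASC3 can bind histone and other intronless mRNAs weakly, so dividing by them could hide a compound that reduces binding to both target and reference. This may be negligible in your protocol, so check whether histone recovery is near IgG and unchanged by CASC3 knockdown.
3. Add two expressed, intronless, non-histone comparisons, such as JUN or CEBPB. Histone mRNA falls sharply when compounds slow DNA replication, so check that these stay stable with treatment.
4. Save 5% input from every lysate and compare percent input with vehicle, to separate binding from expression.
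5. Replace phenol with column or magnetic bead cleanup, including DNase. An equal RNA spike added before extraction will reveal uneven recovery.
6. Use one antibody lot and a bead master mix, and match cell density, lysate protein and wash times.
7. Run three or four biological replicates, each containing all twelve conditions and duplicate vehicle IPs. Limit IgG to vehicle and confirmation of hits.

Before scaling up, run four IPs from one lysate. A standard deviation near 0.2 cycles in input-normalized recovery makes 1.5-fold changes a realistic goal, provided biological variation is modest. For any hits, check CASC3 recovery by western blot and test for translation inhibition, which raises occupancy because ribosomes normally remove exon junction complexes.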